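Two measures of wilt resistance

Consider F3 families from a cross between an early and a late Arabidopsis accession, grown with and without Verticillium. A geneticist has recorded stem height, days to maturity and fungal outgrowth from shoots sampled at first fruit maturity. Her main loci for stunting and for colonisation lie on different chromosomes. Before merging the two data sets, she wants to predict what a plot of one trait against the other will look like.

The map suggests a shapeless cloud, but detected loci account for only part of each trait. If both traits vary with development time, they can correlate wherever their peaks lie.

Let H be inoculated height as a fraction of control height, C colonisation, and D days to maturity in mock-inoculated plants. Using family means, the correlation expected through development alone is

p = r(H,D) × r(C,D).

In this host, slow families can retain less height while also admitting less fungus to their shoots. If both coefficients lie between −0.5 and −0.6, p is roughly +0.3. She should then expect a loose upward trend, with the least stunted families tending to be the most colonised. Choosing by appearance would mildly favour susceptibility, so each trait needs its own selection.

The association remaining after allowing for development is the partial correlation,

[r(H,C) − p] / √[(1 − r(H,D)²)(1 − r(C,D)²)].

Resampling families gives its interval. Neither calculation establishes cause. Because the pattern rests on limited greenhouse evidence, both developmental correlations should be estimated afresh for each cross and season.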